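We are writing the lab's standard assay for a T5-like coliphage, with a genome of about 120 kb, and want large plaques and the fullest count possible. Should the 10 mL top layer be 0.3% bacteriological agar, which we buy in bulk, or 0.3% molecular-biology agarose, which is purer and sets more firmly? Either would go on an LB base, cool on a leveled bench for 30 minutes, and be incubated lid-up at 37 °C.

The familiar fear with such dilute layers is that they slide, but level setting and lid-up incubation take care of that. Look instead at what you hope to gain from firmness, in an assay whose signal has to spread through the very material being firmed.

Diluting a gel helps plaques grow, probably because particles travel more easily in a weak network. A material that stays strong when dilute can therefore cancel much of the benefit, though the percentage on the bottle is the same.

Of your two candidates, agarose is the strong one. For a phage like yours, expect it to give plaques roughly half as wide, and about a third fewer. You would be paying more to lose on both of your aims. Very dilute agarose, around 0.15%, has a use with jumbo phages above 200 kb, but yours is well short of that.

Take the agar, at 3 g per liter of broth, on a 1.5% base. Don't let it creep up to the customary 0.5–0.75% for easier handling, as titers can then fall severalfold. Before issuing the protocol, compare 0.2%, 0.3% and 0.5% agar in three independent runs with duplicate plates, giving the softest longer to set. If the count at 0.2% is no higher than at 0.3%, you have reached the plateau and can write 0.3% into the standard.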